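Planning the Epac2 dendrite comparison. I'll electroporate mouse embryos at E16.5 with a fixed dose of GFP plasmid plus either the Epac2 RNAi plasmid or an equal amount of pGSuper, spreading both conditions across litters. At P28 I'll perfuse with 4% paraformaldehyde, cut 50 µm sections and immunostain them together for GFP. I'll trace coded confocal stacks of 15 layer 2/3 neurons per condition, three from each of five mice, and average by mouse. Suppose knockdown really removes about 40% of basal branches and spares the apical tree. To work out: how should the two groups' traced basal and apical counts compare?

Electroporation at E16.5 targets progenitors of layer 2/3 neurons, so both groups sample the same population at the same age. The mouse is the unit of analysis, giving n = 5 per condition.

Could uneven GFP filling or differences between animals produce a false gap? Labelling would have to be consistently fainter in the knockdown group, and hide basal twigs while leaving equally fine apical ones visible. The GFP dose and total DNA are matched, sections are immunostained together, and tracing is coded, so there is no reason to expect that. Spreading conditions across litters keeps litter effects from following treatment. The remaining variation adds scatter, and averaging three cells per mouse reduces the cell-to-cell part. If mouse means vary by roughly 15%, the standard error of the group difference is about 10% of control, well below a 40% loss.

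The 50 µm sections will clip some branches in both groups. This lowers absolute counts but should roughly preserve the ratio when cells are chosen by the same criteria.

Expected result: knockdown mice should average about 60% of the pGSuper basal branch count, for example about 12 branches if controls have 20. Apical counts should be about equal in the two groups, within ordinary sampling scatter.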